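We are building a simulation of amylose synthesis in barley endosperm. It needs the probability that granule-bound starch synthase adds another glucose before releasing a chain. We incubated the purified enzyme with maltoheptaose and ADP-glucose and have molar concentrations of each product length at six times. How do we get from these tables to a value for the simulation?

Each peak reflects a balance between formation and consumption, and both rates depend on degree of polymerization (DP). Release after every addition therefore gives

dc(n)/dt = k(n−1)c(n−1) − k(n)c(n),

where c is molar concentration and k is relative rate at subsaturating acceptor.

While conversion rises to a small fraction x, the first product averages x/2 of the starting pool. If it reacts r times faster than the acceptor, about rx/2 of products get extended again without any retention. Barley activity roughly triples at DP8, so assuming r = 1 for maltoheptaose credits ordinary rebinding to your probability.

Measure k for each available length, then collect time courses from DP8 to DP10 and from maltotriose, stopping before donor depletion. Compare both with the equation at equal glucose incorporation. Because rx/2 vanishes at zero conversion, extrapolate the multiply extended fraction there. The intercept estimates the chance of continuing.

Give the simulation length-specific values. Expect near zero for short chains and at most about half from DP8. That boundary is inferred from one enzyme's product profiles, and amylopectin may change it.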